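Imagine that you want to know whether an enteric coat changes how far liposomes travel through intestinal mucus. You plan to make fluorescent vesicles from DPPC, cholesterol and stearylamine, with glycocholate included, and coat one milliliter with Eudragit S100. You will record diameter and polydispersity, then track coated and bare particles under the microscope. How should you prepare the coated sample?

Mucus hinders large particles, so you could easily blame the coat for what is really poor preparation. Positive vesicles added rapidly to this negative polymer come out smaller and more even in size. You would never discover that between 5 and 50 microliters per second, where the products look alike. Should aggregates survive fast addition, test both less polymer and more: too little causes clumping, yet more is not always an improvement. So have the polymer in excess, stir it hard, and put your milliliter in over four seconds, which is 250 microliters per second.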